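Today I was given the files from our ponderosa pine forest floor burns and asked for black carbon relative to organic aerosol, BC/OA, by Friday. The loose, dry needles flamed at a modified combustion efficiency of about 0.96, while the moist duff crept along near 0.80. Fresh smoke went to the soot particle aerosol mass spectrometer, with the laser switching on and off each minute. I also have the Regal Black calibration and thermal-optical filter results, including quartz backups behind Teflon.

My biggest decision is which ions count as BC. Adding every cluster could put the duff value an order of magnitude too high, probably because the laser chars organics into new refractory carbon. Ending at C₅⁺ would keep the biggest piece of the excess, and subtracting laser-off spectra cannot cancel something the laser makes. I'll end at C₄⁺ for both fuels.

First I'll fit through C₂₅⁺, keeping C₅⁺ apart from C₂H₄O₂⁺, and set C₁⁺ from C₃⁺ with the Regal Black ratio. BC is then the nitrate-equivalent C₁⁺–C₄⁺ sum divided by both collection efficiency and relative ionization efficiency, which I must recalculate for those four ions. OA has to come from the same laser-on minutes.

I'll also plot the C₅⁺–C₂₅⁺ share of the cluster signal against combustion efficiency. A share near 90% with strong C₅⁺ would point to the artifact.

The evidence is narrow and supports only the ratio, so I'll compare short and full sums with the filters' elemental carbon/(1.8 × organic carbon), after subtracting backup organic carbon. For duff, I expect only the short sum to match.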